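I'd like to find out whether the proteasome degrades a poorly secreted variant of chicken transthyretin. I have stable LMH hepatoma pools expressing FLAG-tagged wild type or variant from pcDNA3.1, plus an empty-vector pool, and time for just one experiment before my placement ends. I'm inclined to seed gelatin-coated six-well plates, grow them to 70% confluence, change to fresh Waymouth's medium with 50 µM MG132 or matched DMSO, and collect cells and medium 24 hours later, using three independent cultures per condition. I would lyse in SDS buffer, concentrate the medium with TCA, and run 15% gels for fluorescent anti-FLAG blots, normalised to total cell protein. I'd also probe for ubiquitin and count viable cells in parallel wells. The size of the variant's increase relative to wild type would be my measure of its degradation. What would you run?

I would change the design, because the variant could rise more than wild type without being a proteasome substrate. A day in 50 µM MG132 alters synthesis as well as degradation. Proteasome inhibition can boost the CMV promoter in pcDNA3.1, while prolonged stress can suppress translation and kill cells. Wild type looks like a control for this, but your pools have different integration sites and may respond unequally. Extra wild-type protein will also leave the cell, whereas extra variant will stay, and a failing secretory pathway could distort that balance further.

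Your ubiquitin blot would show that the drug worked, and the counts would reveal toxicity, but neither separates increased production from increased survival of the protein. Loss of aggregated variant worries me less, since SDS lysis should recover most of it. The empty-vector pool covers nonspecific bands, and 15% gels suit the monomer.

Following protein that has already been made would largely remove the ambiguity. Cycloheximide has its own side effects, but both arms would share them. I cannot predict the variant's half-life, so a short chase risks missing slow turnover, although a positive result would be much easier to interpret.

I would run a cycloheximide chase, at about 100 µg/mL, with 10 µM MG132 or DMSO added an hour beforehand. At time zero, switch to fresh medium containing the drugs, leaving out serum so that albumin does not swamp the TCA pellets. Collect cells and medium at 0, 3 and 6 hours, keeping your three cultures and existing checks. Express cellular plus secreted FLAG, corrected for the fraction loaded, relative to each arm's own starting value. If total variant falls with DMSO and MG132 slows that loss, while wild type mostly moves into the medium, you have good evidence for proteasomal degradation.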